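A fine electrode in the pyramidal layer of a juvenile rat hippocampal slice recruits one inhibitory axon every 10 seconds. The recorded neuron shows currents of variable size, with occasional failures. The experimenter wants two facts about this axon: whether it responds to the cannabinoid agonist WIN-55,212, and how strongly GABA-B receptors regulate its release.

Mean amplitude, counting failures, equals release sites × release probability × quantal size. Both agonists, WIN and baclofen, lower release probability, so lingering WIN distorts the baclofen measurement.

WIN is lipophilic and lingers after the customary 10 minutes or more. An antagonist merely substitutes another ligand. Yet deciding whether an axon responds requires only a dip beyond baseline variation. Exposure can therefore end before equilibrium, which probably limits tissue loading enough to permit washout.

The procedure follows from this.

1. Superfuse a submerged 300 µm slice at 10-12 ml/min and 32 °C, collecting 5 minutes of baseline.
2. Deliver 1 µM WIN for only 2 minutes.
3. Because few sweeps span the dip, compare their mean with equally long baseline windows. Responsive axons retain around 60%, with wide scatter.
4. Rinse in ordinary solution for about 5 minutes. Require stable recovery, extending the rinse or rejecting the cell otherwise.
5. Apply 10 µM baclofen for 5 minutes, and divide the mean from minutes 3-5 by the recovered mean.

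This argument cannot guarantee reversibility, and experimental support is slim. Keep the timing and flow, and pilot any changes.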